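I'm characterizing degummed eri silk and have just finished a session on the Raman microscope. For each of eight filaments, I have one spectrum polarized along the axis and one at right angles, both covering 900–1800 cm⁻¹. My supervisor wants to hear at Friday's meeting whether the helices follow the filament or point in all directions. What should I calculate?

Most people would start with the 1658 cm⁻¹ intensity ratio. However, a filament containing aligned α- and 3₁-helices can give a ratio of one, because their amide I preferences oppose each other.

Plan to fit 1266, 1241 and 1416 cm⁻¹ as well, treating each spectral pair jointly with relative heights intact. Calculate P = (I∥ − I⊥)/(I∥ + I⊥) throughout. Suggest randomness only if every helical band is reliably near zero. Definite polarization at 1266 and 1416 supports alignment, while 1241 also contains sheet signal. Cancellation is thinly documented, so let these bands decide.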